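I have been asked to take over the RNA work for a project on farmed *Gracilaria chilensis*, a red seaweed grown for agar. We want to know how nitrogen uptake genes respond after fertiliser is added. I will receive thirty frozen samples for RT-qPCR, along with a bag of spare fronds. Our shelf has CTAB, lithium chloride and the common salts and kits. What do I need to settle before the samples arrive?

The extraction comes first. My instinct with a gel-forming seaweed is CTAB, but that is an expensive choice in two other agar producers, *Gelidium vagum* and *Gracilariopsis longissima*. In those, phenol-free guanidine lysis with a silica column gives several times the RNA of CTAB and lithium chloride, with better integrity too. That makes it my starting method.

I can use a standard RNeasy Plant Mini kit or do the following.

1. I grind the tissue frozen and weigh out 150–200 mg without letting it thaw.
2. I add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, and vortex for one minute.
3. I centrifuge at 15,000 × g for five minutes.
4. I mix the supernatant with its own volume of absolute ethanol and apply it to a silica RNA column.
5. I wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol.
6. I spin the column dry and elute in 20 µL of water.
7. I treat with DNase as a precaution before qPCR.

Can I count on it? No, not in a different species. Perhaps these reds have fewer column-fouling compounds than browns, or perhaps agar swells in CTAB buffer and holds on to RNA. With neither explanation established, I can hope for the same advantage but need to check.

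I will grind the spare fronds into one powder and take six equal portions, three for columns and three for CTAB. After DNase, a pass means more than 1 µg of clean RNA and a 28S/18S ratio of at least 1.0. That will tell me which works, though nothing about why.

If only one passes, I use it. If both do, I take the consistently more intact, or failing that the easier. If neither does, I move to the specialist PowerPlant kit or another CTAB recipe. I will order columns today and run the thirty samples by whichever method those rules select.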